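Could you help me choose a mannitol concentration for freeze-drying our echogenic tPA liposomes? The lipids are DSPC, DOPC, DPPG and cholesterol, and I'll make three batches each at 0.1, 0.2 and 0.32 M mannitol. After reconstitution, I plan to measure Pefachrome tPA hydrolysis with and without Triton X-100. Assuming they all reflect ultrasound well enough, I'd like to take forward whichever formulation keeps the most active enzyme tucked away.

Add the inhibitor PAI-1 to your design, and rank the formulations by the activity they protect from it. In these liposomes, tPA that PAI-1 cannot reach still cleaves Pefachrome. Your planned comparison would count that enzyme as external, so you could discard a good formulation because Triton barely raises its signal.

1. Bring each batch to 3–5 µM tPA in 20 mM HEPES, 130 mM NaCl, pH 7.4. Make a free tPA control to match.
2. Split each into four tubes, keeping volumes equal. A gets buffer, B gets PAI-1, C gets Triton, and D gets Triton and then PAI-1.
3. Use Triton at 0.5% and PAI-1 at twice the molar amount of tPA. Give each addition five minutes at room temperature.
4. Dilute 40-fold, and then serially, in buffer with 1 mg/mL BSA.
5. Combine 100 µL with 100 µL of 2 mM Pefachrome tPA, and take initial slopes at 405 nm.

Look at the controls first. If PAI-1 fails to suppress free tPA, or D stays high, sort out inhibition or lysis and repeat. Once those controls are low, the signal remaining in B is the shielded enzyme you want to compare.

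The gain from lysis isn't consistent from lab to lab, so check it at every mannitol level. Divide the liposomes' C by the free control's C/A to remove Triton's own effect. Should corrected C clearly exceed A, start with 100 × [1 − (A − B)/corrected C], although that estimate hasn't been validated. Otherwise, calculate the shielded percentage as 100 × B/A.

Expect something like 5–20% for unwashed material. At that level a few percent of background could affect your ranking, so put 100 × D/C beside every value.

Choose the mannitol concentration that gives the most shielding above background across its batches while retaining acceptable total activity.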